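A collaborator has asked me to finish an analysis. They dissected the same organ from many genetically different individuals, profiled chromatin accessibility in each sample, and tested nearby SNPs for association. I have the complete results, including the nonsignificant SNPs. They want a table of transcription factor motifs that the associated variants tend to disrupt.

A quick organ-wide table would list widespread factors and could omit those confined to one cell type, whose few sites disappear among unrelated variants.

So my first job is finding single-cell ATAC data for this organ and stage, from any individuals of the species, and extracting regions open in each cell type. Each set must supply its own associated SNPs and its own non-associated controls, which keeps background motif content comparable. Then I can run Fisher's exact test on association against motif alteration, set by set, with one correction covering everything.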